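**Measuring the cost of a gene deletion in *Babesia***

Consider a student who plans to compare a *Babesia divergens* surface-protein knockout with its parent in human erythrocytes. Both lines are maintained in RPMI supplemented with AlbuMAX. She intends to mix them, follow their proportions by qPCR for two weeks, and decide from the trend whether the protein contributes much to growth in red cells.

A flat trend would show only that the deletion is cheap in AlbuMAX. In the related parasite *Plasmodium falciparum*, a knockout can almost keep pace in AlbuMAX while its ratio to wild type nearly halves with every cycle in human serum. Whether *Babesia* behaves similarly is an open question, so the student should include both supplements.

1. Prepare one base medium, and supplement one portion with 0.5% AlbuMAX II and another with 10% human serum. Hold the lots and the erythrocyte source constant.
2. Accustom each line to each medium separately.
3. Combine the lines equally in duplicate wells, starting both media on the same day.
4. Sample at the start and at each passage. Determine the knockout fraction, p, against DNA standards containing 0, 25, 50, 75 and 100% knockout.
5. Regress ln[p/(1−p)] on days. The daily cost is the negative of the slope.

Slopes that match within tight errors justify continuing in AlbuMAX, with conclusions confined to the media tested. If they differ, she should report both and confirm the difference with a second serum lot and an independent or complemented line.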